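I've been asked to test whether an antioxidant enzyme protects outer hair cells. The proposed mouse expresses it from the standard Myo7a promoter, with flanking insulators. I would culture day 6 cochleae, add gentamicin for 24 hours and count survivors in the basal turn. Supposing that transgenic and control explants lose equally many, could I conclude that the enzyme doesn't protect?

That inference treats the whole target population as having received the treatment. If delivery skips a subgroup, a negative result there describes the delivery. I remember this from cortical tracing: small injections miss the earliest-born neurons, and their lack of label gets misread as evidence about where their axons go.

My basal cells would be the skipped group. With essentially no extra enzyme, they should die like controls, and I might abandon something useful. So I couldn't draw that conclusion.

The standard promoter copies only the canonical Myo7a isoform, which makes it strong in inner hair cells, weak in apical outer hair cells and practically inactive at their basal end. MYO7A there probably comes from a different start site, and insulators are unlikely to help. I'll propose CAG with a loxP-flanked stop ahead of the tagged enzyme, crossed to Atoh1-Cre. Before any drug goes on, I'll score the tag in inner and outer hair cells, turn by turn, at day 6.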